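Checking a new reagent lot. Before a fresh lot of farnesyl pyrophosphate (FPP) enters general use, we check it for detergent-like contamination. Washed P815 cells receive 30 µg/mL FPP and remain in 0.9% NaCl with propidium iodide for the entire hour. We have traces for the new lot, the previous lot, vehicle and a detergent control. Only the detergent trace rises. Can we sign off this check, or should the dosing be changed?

These wells contain no calcium at any stage. FPP can precipitate when added to calcium-containing buffer, which is why lipid-sparing death assays give it 10 minutes with the cells before 2 mM CaCl₂ is added. Here there is no calcium to remove lipid from solution, so direct dosing and the ordinary interpretation are correct.

1. Divide each trace by its initial fluorescence, so that differences in loading do not resemble damage.
2. Confirm that the detergent signal rose promptly, because this shows that the dye and reader could detect leaky cells.
3. Confirm that vehicle stayed level, because deterioration in saline would obscure a small effect.
4. Compare the new lot with vehicle and the previous lot. FPP's own acute killing requires calcium, so a flat trace is what clean material should give.
5. Record a pass for nonspecific membrane damage at this dose and duration. There is no reason to raise the dose or rearrange the additions.
6. Log biological activity as a separate question, since this check was designed only to reveal unwanted lysis.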